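A large difference in one part of a measurement looks small once it is merged with parts that do not differ.

In a healing mouse skull, a gene deletion may reach the outer surface and cut edge but barely touch the inner surface, where most new bone grows. A scan of total bone can then miss a loss that is evident when each site is measured.

Similarly, a mixed T cell culture may contain a few cells that answer tiny doses of peptide. The dose giving half the maximum response is set by the ordinary majority, so cultures with and without those cells look alike. Both summaries are dominated by whatever stayed the same.

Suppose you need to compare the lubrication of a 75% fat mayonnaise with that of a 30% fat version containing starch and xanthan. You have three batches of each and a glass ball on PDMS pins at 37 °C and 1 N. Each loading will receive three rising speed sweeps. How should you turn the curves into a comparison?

Here too, one summary could cover unlike parts and bury a difference, because shear and warmth alter the sample between sweeps. The first sweep corresponds to the targeted bone or the sensitive cells, since that is where full-fat mayonnaise lubricates distinctly better. Friction can then fall proportionally more in thickened products, leaving later sweeps much alike. Pooling understates the gap, and discarding sweep 1 as running-in can make the recipes seem equivalent. Treat the sweeps as successive states of the sample:

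1. Give every loading the same history, with five minutes of rest before each sweep.
2. Keep sweep 1, which represents nearly intact mayonnaise.
3. At each speed, average only same-numbered sweeps across fresh loadings, using the batches as recipe replicates.
4. Plot one panel per sweep against log speed, and compare the products within it, including the friction peak near 0.01–0.2 mm/s.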